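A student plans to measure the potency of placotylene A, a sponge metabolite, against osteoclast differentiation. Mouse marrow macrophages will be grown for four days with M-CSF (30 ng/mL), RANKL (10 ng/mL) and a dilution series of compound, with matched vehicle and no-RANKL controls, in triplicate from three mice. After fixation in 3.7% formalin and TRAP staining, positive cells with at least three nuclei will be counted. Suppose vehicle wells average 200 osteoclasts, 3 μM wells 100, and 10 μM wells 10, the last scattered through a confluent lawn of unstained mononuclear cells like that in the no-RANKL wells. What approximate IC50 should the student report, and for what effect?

Over four days, a marrow macrophage given M-CSF survives and divides, while RANKL drives it to express TRAP and then fuse with its neighbors. A compound could therefore lower the osteoclast count simply by killing precursors or leaving them too sparse to fuse. Explaining a 95% fall that way would require substantial cell loss, yet the 10 μM wells hold a confluent lawn like the no-RANKL controls. Those cells evidently stayed attached and proliferated, and any modest slowing hidden by confluence is unlikely to account for the effect.

Alternatively, the cells might differentiate but fail to fuse. That would leave many TRAP-positive mononuclear cells, whereas these are unstained, placing the block before TRAP expression. The few stained osteoclasts in the same wells show that fixation and staining worked.

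The student should report an IC50 of about 3 μM for inhibition of RANKL-induced osteoclast differentiation, measured as TRAP-positive cells with at least three nuclei after four days at 10 ng/mL RANKL. Counts fall by 50% at 3 μM and 95% at 10 μM without evident cytotoxicity, and fitting the full dilution series will refine the estimate.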